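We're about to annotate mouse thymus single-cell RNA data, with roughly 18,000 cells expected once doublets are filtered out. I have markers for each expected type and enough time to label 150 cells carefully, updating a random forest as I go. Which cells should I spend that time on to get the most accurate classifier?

On doublet-filtered data at your budget, moderately uncertain cells make poor training choices: selecting at the 75th percentile of entropy consistently does worse than random sampling. Selecting the most uncertain cells after a marker-based start consistently does better. Begin by labeling 20 cells, rotating through your types and taking the remaining cell with the highest mean marker expression each time. Train the forest, label its ten highest-entropy cells, and repeat until you reach 150. Skip only independently confirmed doublets or debris, and keep working from the top.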